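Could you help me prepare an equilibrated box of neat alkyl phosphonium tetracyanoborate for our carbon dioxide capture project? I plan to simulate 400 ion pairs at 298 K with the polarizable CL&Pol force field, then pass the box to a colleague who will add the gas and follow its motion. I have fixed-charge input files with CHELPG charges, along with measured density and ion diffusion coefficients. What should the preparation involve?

Most people would add Drude particles to the existing files and equilibrate. In this liquid at 298 K, that gives anions that tend to aggregate and ions that diffuse several times too slowly, so your colleague would be adding gas to a faulty solvent. Sensible trends from a hot fixed-charge run won't warn you.

Before equilibrating, replace the CHELPG charges on tetracyanoborate with atomic dipole moment corrected Hirshfeld (ADCH) charges. Then apply the CL&Pol scaling of Lennard-Jones well depths to cation–anion pairs only. Together, these choices bring density and diffusion into agreement with experiment.

Read through the pair coefficients to make sure that the cation–cation and anion–anion terms remain unscaled. Weakening those too, with ADCH charges, leaves the density too low and makes diffusion about ten times too fast.

Equilibrate at constant pressure, and compare density and both diffusion coefficients with your measurements. It isn't settled whether ADCH also removes the aggregation, so describe the box as checked for those properties specifically. Hand it over with the ADCH charges and the cation–anion scaling in place.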